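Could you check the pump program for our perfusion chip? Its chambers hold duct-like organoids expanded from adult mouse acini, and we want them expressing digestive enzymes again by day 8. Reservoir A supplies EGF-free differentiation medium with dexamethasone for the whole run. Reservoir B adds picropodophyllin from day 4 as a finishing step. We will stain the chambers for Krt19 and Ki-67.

Reprogram the pumps to deliver 10 µM dexamethasone together with 0.2 µM picropodophyllin from day 0 to day 4. Then flush the tubing and chambers, and perfuse medium free of both until day 8. These compounds trigger acinar redifferentiation but restrain the maturation that follows, so your program supplies them just when they should be gone.

Your stains would miss this, because ductal and proliferation markers decline even under constant dosing. Run a constantly dosed channel alongside, and compare Amylase and Cpa1 mRNA to confirm the benefit on your chip.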